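Why should two useful enzymes do worse than one? Anchoring an enzyme on yeast fat droplets can raise a pathway's output, yet anchoring a second, helpful by itself, can lower it again. They probably crowd each other off the limited surface.

My other reading concerned Cas12a, an enzyme guided to a chosen DNA sequence. Unrelated DNA slows its search, and guides facing equal numbers of decoys suffer unequally, probably because some linger longer. In both cases, separate tests conceal what sharing will cost.

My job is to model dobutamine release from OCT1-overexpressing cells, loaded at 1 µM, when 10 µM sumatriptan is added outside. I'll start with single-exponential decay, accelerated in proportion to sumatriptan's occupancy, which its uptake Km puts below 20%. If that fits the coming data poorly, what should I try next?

OCT1 is my droplet surface, and each substrate's constants describe it working alone. Counting occupied outer sites is like counting decoys: it omits where and how long the protein is held up. Imported sumatriptan might detain it at the inner face, though that is unproven. My model would then underpredict retention, and tuning the amount of acceleration could never rescue it.

I must let the effect change sign. For this pair, efflux is inhibited, leaving about twice as much dobutamine by two minutes, which neither low occupancy nor absent uptake inhibition would foretell. I'll collect treated-to-buffer ratios at zero, 15 and 30 seconds, and 2, 5 and 10 minutes. Single exponentials make the log of that ratio linear in time. If it jumps and then levels off, I'll replace the decay model too.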